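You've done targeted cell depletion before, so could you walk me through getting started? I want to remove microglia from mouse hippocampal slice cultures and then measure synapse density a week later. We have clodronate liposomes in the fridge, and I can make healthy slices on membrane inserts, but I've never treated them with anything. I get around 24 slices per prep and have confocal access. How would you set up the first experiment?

I haven't done bench work myself, but clodronate liposomes are an established way to deplete microglia in slices. I'd use the first prep to find a dose that removes them without harming the tissue.

1. Culture the slices for about a week so the cutting injury settles. Check that the liposomes are in date and have never been frozen, and get matching PBS liposomes.
2. Divide the 24 slices among untreated, PBS liposomes, and low and high clodronate groups. Use two inserts of three slices per group, spreading animals across groups. Try about 0.05 and 0.5 mg/mL clodronate, and match the control liposomes to the high dose.
3. Warm the liposomes and resuspend by gentle inversion. Add them to the medium and put a small drop of that mixture on each slice, since they may cross the membrane poorly. After 24 hours, rinse both sides with warm medium and move the inserts to fresh wells. Feed as usual.
4. Fix one insert per group three days after washout and the other at seven days, using 4% paraformaldehyde for about an hour. Check propidium iodide uptake beforehand, looking for damage in the neuronal layers.
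5. Stain for Iba1, NeuN and GFAP in some slices, aiming for at least 90% microglial loss with intact neuronal layers. Use the others to work up VGLUT1 with Homer1 or PSD95. Leaving slices on cut-out membrane makes handling much easier.
6. Image CA1 stratum radiatum with a 63x oil objective at a fixed, shallow depth, since antibody penetration falls off quickly. Keep settings constant and count apposed puncta blind.

Then repeat the best dose in at least three independent preps, treating the animal or prep as the replicate. If depletion is patchy, try a second pulse. If you see toxicity or repopulation, switch to continuous PLX3397 at about 1 µM. That also makes a good confirmation, because clodronate can affect astrocytes and so alter synapses independently.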